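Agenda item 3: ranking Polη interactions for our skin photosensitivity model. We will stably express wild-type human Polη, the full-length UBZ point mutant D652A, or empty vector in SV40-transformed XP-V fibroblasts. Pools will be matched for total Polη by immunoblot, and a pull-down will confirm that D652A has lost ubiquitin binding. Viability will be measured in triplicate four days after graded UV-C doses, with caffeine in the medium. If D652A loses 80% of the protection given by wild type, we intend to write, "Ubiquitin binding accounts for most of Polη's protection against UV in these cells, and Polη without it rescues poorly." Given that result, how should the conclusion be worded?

Assigning a function by point mutation works best in cases such as an active-site substitution, where one activity disappears and the rest of the protein behaves as before. The mutant then represents the protein without that activity. The proposed sentence requires the same to be true of D652A.

Several conditions are met. Matched immunoblots exclude a simple shortage of protein, pools average over integration sites, and empty vector defines zero rescue. Caffeine sharpens the dependence of survival on Polη, and SV40 transformation alters checkpoints, but both apply to every arm and only limit the scope of the claim. With graded doses and reasonable replicate agreement, an 80% loss is unlikely to be noise.

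The remaining condition is that the altered domain is merely inactive. The pull-down shows that ubiquitin binding is lost, but cannot show that nothing else has changed. The UBZ lies in a regulatory C-terminal region, near the nuclear localization signal and a PCNA-binding motif. A substituted zinc finger remains physically present and could hinder those elements or make inappropriate contacts, even at normal total abundance. Polη lacking the domain altogether might then rescue well through its PCNA contacts, while D652A rescues poorly.

Both explanations predict the same blot, pull-down and survival curves. The 80% therefore measures the cost of this substitution, and cannot yet be assigned to ubiquitin binding. The phrase “Polη without it” generalizes from one allele to every protein lacking the activity, and an interaction ranking would inherit that assumption.

The conclusion should read: “At matched total expression, D652A, which lacks detectable ubiquitin binding, provided about 20% of wild-type protection against UV-C in SV40-transformed XP-V fibroblasts with caffeine. Whether lost ubiquitin binding itself causes this defect is not established.” The 80% should not enter the ranking as that interaction's share. The statement about the allele is secure, while interference by the altered domain remains a real but unproven risk.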